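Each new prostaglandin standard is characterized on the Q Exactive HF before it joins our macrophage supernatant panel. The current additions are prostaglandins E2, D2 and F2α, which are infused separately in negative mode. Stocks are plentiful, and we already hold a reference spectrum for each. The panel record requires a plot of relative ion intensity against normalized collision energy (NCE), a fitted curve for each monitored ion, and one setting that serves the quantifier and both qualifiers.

1. Find where the spectrum starts responding. Compare replicate scans at NCE 10, 18 and 20. Mediator curves on this instrument are often level below about 18, so the lowest accepted setting is a poor guide to where useful data begin. Agreement between 10 and 18 within scatter indicates a plateau. Disagreement calls for extra low points, and agreement at all three means the edge lies higher. Check every standard, since 18 is not established for all compounds.

2. Keep only one setting inside the plateau. Further settings there merely repeat it. For an edge at 18, record 10 and then 18 to 60 in unit steps, with about 15 to 20 scans each. When time is short, use 10, 18, 20, 22, 24, 27, 32 and 40, which preserves detail where change begins.

3. Extract ions within 5 ppm and normalize to each scan's summed intensity. This limits the effect of spray fluctuations.

4. Exclude points below the edge, because the level stretch can distort a smooth fit. Model each ion as I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)), with NCE as E, scale s, shift δ, position μ and width σ. Require σ > 0 and E+δ > 0. Four parameters demand at least five distinct energies, counting the plateau once.

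5. Start bounded Levenberg-Marquardt least squares from a grid of values, since a single start can settle on a poor solution. Retain the fit with the lowest Akaike information criterion.

6. Inspect residuals against energy, as trends at either end reveal misfit. With dense data, expect them generally to stay under 0.1 in relative intensity.

7. Enter predictions only above the edge, where the data support them. Mark a crossover as unresolved if the fragment already exceeds the precursor on the plateau.

8. Choose the panel energy by maximizing the product of the three fragment curves within that range. The product penalizes any setting that leaves one ion weak.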